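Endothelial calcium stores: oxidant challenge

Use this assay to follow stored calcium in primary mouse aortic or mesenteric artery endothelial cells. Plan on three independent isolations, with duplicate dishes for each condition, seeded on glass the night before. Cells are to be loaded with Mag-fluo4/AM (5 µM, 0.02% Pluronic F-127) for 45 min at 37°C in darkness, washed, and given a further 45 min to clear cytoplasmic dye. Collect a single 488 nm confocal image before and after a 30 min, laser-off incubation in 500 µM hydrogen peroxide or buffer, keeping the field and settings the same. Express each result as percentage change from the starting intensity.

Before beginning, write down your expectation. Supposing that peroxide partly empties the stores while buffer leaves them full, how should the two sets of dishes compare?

Mag-fluo4 is a low-affinity indicator, so once cytoplasmic dye has cleared, its fluorescence mainly reflects the high calcium concentration inside the stores and falls as they empty. Fading could also lower the signal, but only two images are taken and the laser is off between them, so bleaching should be slight. The buffer dishes receive the same light and the same wait, which means that ordinary fading or dye leakage will appear there too and cannot explain a gap between the groups. Buffer dishes should therefore stay near their starting intensity, perhaps slipping a little, while peroxide dishes should show a clearly larger percentage fall, with some signal remaining.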